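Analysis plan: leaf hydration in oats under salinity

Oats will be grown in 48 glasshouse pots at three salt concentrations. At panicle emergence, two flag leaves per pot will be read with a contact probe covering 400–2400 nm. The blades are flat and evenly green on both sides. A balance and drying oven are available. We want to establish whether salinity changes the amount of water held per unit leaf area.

Every blade will be read on both surfaces, and the records kept apart, because surfaces that look identical can differ in the infrared. In wheat, the lower one is brighter in the near infrared and darker around 1600 nm, so indices contrasting these regions call it wetter. Yet the strong water bands at 1400 and 1900 nm favor the upper one. The 1600 nm difference therefore probably comes from structure or dry matter, and ignoring orientation could hide or mimic a salt effect.

Oats may behave differently, so we will first graph the mean difference spectrum at each concentration and predict each index's bias from its bands.

Each index will then be modeled on surface, salinity and their interaction, with leaf nested in pot. Equivalent water thickness from PROSPECT model inversion will undergo the same analysis.

One leaf per pot will be weighed fresh and dry, and its water loss divided by area. Inverted thickness will be our primary outcome if it tracks these values and shows negligible surface bias. Surface-sensitive indices will be reported for the upper surface only.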